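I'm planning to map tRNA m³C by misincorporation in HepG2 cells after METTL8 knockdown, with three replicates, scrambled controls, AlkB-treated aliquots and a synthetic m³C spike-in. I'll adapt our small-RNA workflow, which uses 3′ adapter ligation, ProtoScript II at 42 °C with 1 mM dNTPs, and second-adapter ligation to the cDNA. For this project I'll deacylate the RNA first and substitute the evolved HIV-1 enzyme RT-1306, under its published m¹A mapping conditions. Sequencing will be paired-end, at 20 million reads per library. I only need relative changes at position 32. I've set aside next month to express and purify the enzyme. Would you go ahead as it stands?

METTL8 acts mainly on mitochondrial tRNA-Thr and tRNA-Ser(UCN), so your answer rests on coverage of two species. HepG2 cells are rich in mitochondria, deacylation frees the ends for ligation, and 20 million reads should be ample. Assigning the signal is not much of a worry either, since the position is known and you have both AlkB treatment and a synthetic standard.

Reaching that position deserves more thought. The polymerase meets position 37 first, where these tRNAs carry bulky adenosine modifications, and the methylthiolated one in tRNA-Ser(UCN) can be a strong block. That could favour an enzyme with better readthrough. However, RT-1306 was evolved on m¹A, which does not guarantee an advantage at either this obstacle or m³C itself.

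So what would the month of purification buy you? Because m³C disrupts the base-pairing face, ordinary reverse transcriptases already respond to it with a mixture of stops and misincorporations. Your second adapter is ligated to the cDNA, so truncated products stay in the library and both signatures can be counted. ProtoScript II may stop more often than you would like, but processive commercial enzymes such as Induro or SuperScript IV offer better readthrough for the price of an order. You also need only relative changes at one site. A modest, reproducible mismatch rate that falls with methylation will serve, with much of the enzyme's bias shared between knockdown and scrambled samples. RT-1306 might well work, but nothing in your question yet requires it.

I would postpone the purification and spend about a week on a pilot with control RNA, with and without AlkB, comparing ProtoScript II against one of those commercial enzymes. Include your spike-in mixed with its unmodified counterpart at known ratios to see whether the response is proportional. Then run the full experiment with whichever gives good coverage and an AlkB-sensitive mismatch signal at position 32 in both tRNAs. I am fairly confident that one will, and would make RT-1306 only if both fail.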